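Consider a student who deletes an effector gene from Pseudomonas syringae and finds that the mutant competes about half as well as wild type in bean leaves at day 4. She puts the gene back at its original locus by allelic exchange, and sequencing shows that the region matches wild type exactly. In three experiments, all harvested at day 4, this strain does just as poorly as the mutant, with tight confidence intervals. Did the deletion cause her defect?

Probably not. You may remember that a gene supplied on a plasmid can rescue a subtle defect long after that defect appears, possibly because its dosage or expression is altered. With a plasmid, we would sample well into the population plateau before declaring failure. But look at where her gene is. She has rebuilt the wild-type locus, so the strain should behave like wild type whenever the defect is measurable. Her day 4 result stands. She should suspect a second mutation elsewhere and remake the deletion from a clean parent.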